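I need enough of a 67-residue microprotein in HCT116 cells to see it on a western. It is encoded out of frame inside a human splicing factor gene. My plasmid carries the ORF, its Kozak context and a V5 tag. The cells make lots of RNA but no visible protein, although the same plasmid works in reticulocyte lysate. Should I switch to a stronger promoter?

Try restoring the native leader first. Without it, ribosomes may bypass your start despite abundant RNA, and its help can exceed the cost of its upstream AUGs.

Extend the insert to the transcript's 5′ end, making one version intact and another with upstream AUGs mutated. Transfect both beside your current plasmid, keeping the 3′ ends identical, and compare protein relative to mRNA. Choose the winner in plasmid-transfected cells, because RNA delivery can narrow the gap and lysate can flip the ranking. This behavior is sparsely documented, so let that blot decide.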